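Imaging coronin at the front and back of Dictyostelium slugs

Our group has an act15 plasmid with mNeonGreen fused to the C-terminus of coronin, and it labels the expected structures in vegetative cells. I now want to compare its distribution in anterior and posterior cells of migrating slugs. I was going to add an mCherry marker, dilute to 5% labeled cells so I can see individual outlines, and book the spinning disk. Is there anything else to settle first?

**Best answer**

Settle the tag's position first. Your fusion leaves mNeonGreen's own C-terminus free. Such constructs can look excellent in vegetative cells yet lose most of their fluorescence in slugs, possibly through degradation.

1. Work out which end of coronin tolerates a tag. If its N-terminus does, build **mNeonGreen, linker, coronin, stop codon**.
2. Build coronin-Achilles too. This is your choice if the fluorophore has to come last. Achilles stays bright in slugs and works with a 488 nm laser and GFP emission filter.
3. Pick one promoter for all versions. The coaA promoter gives more even slug expression than act15, although switching will not rescue mNeonGreen. Achilles remains bright under both, which argues against promoter decline as the cause.
4. Use mScarlet-I for red, since mCherry can aggregate in a fusion. If you add a third color, prefer mTurquoise2 to mTagBFP2, which can aggregate and distort localization in slugs.
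5. Compare both mNeonGreen orientations with the Achilles fusion, using the same vector and imaging settings. Measure background-subtracted intensity in growing cells and in the anterior and posterior of about ten slugs per construct.
6. Calculate **retention = median slug intensity / median growing-cell intensity**. A value far below that of Achilles points to the fluorophore or its position.
7. Look at whole, undiluted slugs before making your 5% mixture. A failing reporter can leave a handful of beautifully labeled cells, which is exactly what you would expect to see after dilution.
8. Check for aggregates and confirm localization independently, for example by antibody staining.

The evidence for this loss comes from a few plasmid constructs in one strain, and other labs report mixed results. Rescue by swapping the order is established only for Lifeact, so let steps 5 and 6 decide what you use for coronin.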